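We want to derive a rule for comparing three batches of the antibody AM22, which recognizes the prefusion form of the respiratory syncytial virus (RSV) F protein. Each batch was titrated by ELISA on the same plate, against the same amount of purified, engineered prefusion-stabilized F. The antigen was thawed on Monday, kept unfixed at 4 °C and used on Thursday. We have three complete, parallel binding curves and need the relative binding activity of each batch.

The antigen is an engineered, stabilized protein. Native F on unfixed A2 virions refolds irreversibly and can lose nearly all AM22 binding within three refrigerated days, but stabilized F should not follow that timescale, so the ordinary derivation holds.

Absorbance depends on bound antibody. With antigen constant, equal absorbances imply equal effective antibody concentrations, each being the batch's activity multiplied by its nominal concentration. At the half-maximal signal, test activity × test EC50 therefore equals reference activity × reference EC50. Fit the curves and report relative activity as reference EC50 divided by test EC50.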